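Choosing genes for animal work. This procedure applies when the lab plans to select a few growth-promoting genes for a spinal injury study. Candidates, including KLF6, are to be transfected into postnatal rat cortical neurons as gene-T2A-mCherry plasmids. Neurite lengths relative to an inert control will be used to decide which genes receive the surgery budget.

1. Score KLF6 untagged, with a separate EGFP plasmid at one part reporter to four parts KLF6. The linked form promotes less growth, for unknown reasons, and could cost an active gene its place.
2. Test other linked candidates beside their untagged forms and the control, because neither fluorescence nor a successful relative establishes full activity.
3. Repeat that comparison for any linked viral vector, since it is unknown whether the loss extends to animals.
4. Allocate the budget using untagged results, or linked results that beat the control and match untagged ones with adequate precision.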